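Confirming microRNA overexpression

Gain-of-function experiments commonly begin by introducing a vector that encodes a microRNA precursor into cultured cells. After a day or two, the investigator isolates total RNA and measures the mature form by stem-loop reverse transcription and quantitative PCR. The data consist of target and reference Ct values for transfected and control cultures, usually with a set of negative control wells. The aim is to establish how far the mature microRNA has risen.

Treat the RNA with DNase I before reverse transcription. Vector DNA persists through extraction and can be counted as mature microRNA, even in probe-based assays. The usual no-RT control misses most of this contribution, because the false signal itself depends largely on reverse transcriptase. To measure the error, assay digested and mock-digested portions of one preparation, subtracting reference Ct from target Ct to obtain each ΔCt. Expression was overstated by approximately 2^(ΔCt digested − ΔCt mock). Few assays have been characterized, so keep digesting unless this factor is near one for your assay and sample type.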